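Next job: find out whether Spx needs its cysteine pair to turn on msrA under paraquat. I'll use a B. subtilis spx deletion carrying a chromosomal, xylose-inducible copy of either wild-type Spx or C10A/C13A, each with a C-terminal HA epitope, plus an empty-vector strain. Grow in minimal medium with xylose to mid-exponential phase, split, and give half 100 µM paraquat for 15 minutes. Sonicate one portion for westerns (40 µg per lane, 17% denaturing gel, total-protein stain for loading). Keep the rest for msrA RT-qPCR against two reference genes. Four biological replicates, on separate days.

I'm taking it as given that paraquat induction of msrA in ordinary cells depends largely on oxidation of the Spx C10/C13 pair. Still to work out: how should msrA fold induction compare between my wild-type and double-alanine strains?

My first question is whether the HA epitope changes how Spx behaves. The C-terminus is involved in YjbH-assisted degradation by ClpXP, so a tag could stabilise the protein, raise basal msrA and compress the fold induction. To erase the comparison, though, it would have to inactivate Spx or saturate the promoter before stress. I think both are unlikely with a short epitope on a single-copy, adjustable construct, away from the N-terminal redox switch. Both variants also carry the same tag, and the empty-vector strain will show whether tagged wild-type Spx restores the response.

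I also wonder whether the mutant could simply be less abundant. It would need a substantial deficit to explain lost induction, and the westerns will reveal that. A denaturing gel suits this purpose, since I only need it to measure protein amount.

Given the stated dependence on C10/C13 oxidation, I expect clear msrA induction with wild-type Spx, roughly severalfold, and much weaker induction with C10A/C13A, close to onefold or to the empty-vector response. The mutant cannot form the activating disulfide, although it may retain some basal activity or a small response through protein accumulation. With comparable Spx levels, I would read that difference as showing that the cysteine pair is needed for full paraquat induction.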